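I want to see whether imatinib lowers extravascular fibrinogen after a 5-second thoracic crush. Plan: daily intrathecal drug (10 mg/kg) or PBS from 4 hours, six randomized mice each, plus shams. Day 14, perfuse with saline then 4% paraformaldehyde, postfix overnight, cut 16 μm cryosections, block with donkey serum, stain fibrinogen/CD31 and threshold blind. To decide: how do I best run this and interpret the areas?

Let's follow the fibrinogen through processing. Saline removes plasma before paraformaldehyde fixes what remains, so poor flushing mostly leaves signal inside vessels. Overnight fixation adds some autofluorescence, and donkey serum, having clotted, contributes little fibrinogen. Secondary antibody could bind mouse IgG in the lesion, so we choose non-mouse primaries and cross-adsorbed secondaries. To mimic leakage, these backgrounds would have to rival dense lesion deposits, which is unlikely. Shams and injured sections without primary antibody will show their size.

Now we consider the injection. A 25 g mouse needs 0.25 mg, or 25–50 mg/ml in 5–10 μl. Imatinib mesylate dissolves well when acidic but poorly near neutrality, so we should check pH and precipitation on dilution into artificial CSF, and match the vehicle accordingly. Local irritation would more likely obscure a benefit than invent one. Shams should receive the daily punctures too.

Finally, imatinib could change vessel density or lesion size, shifting our measurement through its mask or denominator. We can handle that by using fixed distances from the epicentre and reporting both separately.

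With the formulation checked, we can run this as planned. We flush until the outflow clears, cryoprotect, and stain all groups together. We fill the CD31 outlines to exclude lumens, apply one threshold, and calculate extravascular fibrinogen as a percentage of tissue area per mouse. Low sham values, high PBS values and a reduction with imatinib would mean less extravascular fibrinogen or fibrin at day 14. That reflects accumulated leakage and clearance, so claiming a currently tighter barrier would need a tracer.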